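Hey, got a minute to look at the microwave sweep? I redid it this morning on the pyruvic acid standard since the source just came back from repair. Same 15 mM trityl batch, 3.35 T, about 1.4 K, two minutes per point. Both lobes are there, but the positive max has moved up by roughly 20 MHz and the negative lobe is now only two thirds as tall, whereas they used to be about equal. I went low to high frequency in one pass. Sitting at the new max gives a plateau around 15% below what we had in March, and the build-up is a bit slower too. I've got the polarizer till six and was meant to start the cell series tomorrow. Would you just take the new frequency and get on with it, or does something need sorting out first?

I'd give it this afternoon first. A 20 MHz shift is plausible after a repair, but a lower plateau with slower build-up suggests less power is reaching the sample. The uneven lobes may just be your single pass: unless you saturated between points, leftover positive polarization eats into the negative lobe and also drags the apparent maximum upwards, so you may be sitting off the peak.

1. Check the attenuation and power settings against March, and with the source off, reseat any waveguide joints disturbed by the repair.
2. Repeat five or six points around each lobe, high to low, saturating before each. If the lobes even out, it was carry-over. If not, suspect output varying with frequency.
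3. At the true maximum, compare short build-ups at two or three powers, staying within the source's limit. If the signal is still climbing at your usual setting, turn it up until it levels off, watching the bath temperature.
4. Run one full build-up and, if time allows, a dissolution. If it's still low, check helium level, sample position and coil tuning, then try a fresh standard.

If you end up stable but 15% down, start the cells anyway, keep the settings fixed and record polarization for every shot, since metabolite ratios should barely change. I'd only postpone if the output drifts.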